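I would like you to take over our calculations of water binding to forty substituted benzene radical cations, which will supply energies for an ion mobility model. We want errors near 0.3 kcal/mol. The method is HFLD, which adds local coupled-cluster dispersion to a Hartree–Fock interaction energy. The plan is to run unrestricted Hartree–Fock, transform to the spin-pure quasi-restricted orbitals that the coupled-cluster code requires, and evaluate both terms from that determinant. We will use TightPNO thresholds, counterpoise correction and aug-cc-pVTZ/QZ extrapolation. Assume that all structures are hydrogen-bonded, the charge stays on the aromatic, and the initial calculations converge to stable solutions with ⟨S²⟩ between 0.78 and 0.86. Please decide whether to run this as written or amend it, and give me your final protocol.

An error of 0.3 kcal/mol is about 2 to 3% of a likely binding energy of 10 to 18 kcal/mol, so any large term that cancels imperfectly matters. Basis incompleteness and pair truncation should each contribute around 0.1 kcal/mol with the proposed settings. Charge migration and unstable solutions are excluded by assumption.

Spin contamination looks modest, and the transformation removes it, but at an energetic cost. An ⟨S²⟩ excess of 0.03 to 0.11 plausibly corresponds to several kcal/mol of spin polarization, perhaps ten. The quasi-restricted determinant discards that stabilization without reoptimizing its orbitals, so it lies above even the restricted open-shell minimum. This is harmless only if the penalty is the same in the complex and the bare cation. Water bound to a spin-bearing group shifts the spin distribution, and a 5 to 10% change in the penalty would consume the error budget. Counterpoise correction cannot remove this, because it is not a basis effect.

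In full coupled cluster, single excitations and correlation within each fragment largely repair such a reference. HFLD keeps only the dispersion between fragments, so the reference error passes straight into the binding energy. Dispersion itself, perhaps 2 to 3 kcal/mol, should change by only a few percent with the orbitals and can stay as planned.

The unrestricted energies are variational, respond properly to the water's field and are already available. Their residual contamination may also cancel imperfectly, but that seems the smaller risk at these spin values. Separately, Hartree–Fock overestimates water's dipole and underestimates its polarizability, and these errors need not offset each other to within the target.

The protocol should therefore be amended. Take the counterpoise-corrected interaction energy from unrestricted Hartree–Fock and add only the dispersion from the quasi-restricted calculation, retaining TightPNO and extrapolating the two terms separately. Before running all forty, compare five complexes spanning the substituents and spin values with CCSD(T) near the basis limit, and switch to full local CCSD(T) if they miss the target. Improvement from the amendment is likely, while 0.3 kcal/mol remains uncertain until that comparison.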